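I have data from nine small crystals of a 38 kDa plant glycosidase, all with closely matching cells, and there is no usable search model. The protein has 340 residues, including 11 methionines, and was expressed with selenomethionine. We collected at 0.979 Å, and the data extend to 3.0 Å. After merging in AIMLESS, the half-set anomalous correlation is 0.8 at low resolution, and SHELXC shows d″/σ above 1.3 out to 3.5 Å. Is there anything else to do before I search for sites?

Keep your AIMLESS merge and go straight to SHELXD. Search for about 11 sites, allowing for the number of copies in the asymmetric unit, and cut the data near 3.5 Å, where d″/σ falls to about 1.3. Look for a separate group of high-scoring trials on the plot of CCall against CCweak. Then run density modification in both hands and check that one gives an interpretable map.

The choice of merging program becomes critical when many crystals are combined for native sulfur phasing. Bijvoet differences are then only about 1%, and small residual scaling errors can hide them however many observations you collect. In that situation, you would remerge all the unmerged data in phenix.scale_and_merge, which scales locally and weights data sets to preserve anomalous differences, before blaming any crystal.

Your crystals contain selenomethionine and were measured at the selenium edge, so the differences are several times larger. Your statistics also show that they have survived conventional scaling. There is no buried signal to rescue, and no reason to delay the search.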